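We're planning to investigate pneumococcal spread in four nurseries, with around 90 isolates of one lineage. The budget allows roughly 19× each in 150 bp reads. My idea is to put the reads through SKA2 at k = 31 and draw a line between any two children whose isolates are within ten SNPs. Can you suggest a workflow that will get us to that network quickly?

A quick default run would connect children who don't belong together. At this depth, SKA2's minimum k-mer count of 5 strips out real split k-mers along with errors, and most true SNPs go with them. Isolates 20 SNPs apart could easily land inside your limit.

Plan on `--min-count 3`, which gives roughly 90% recall, comparable to mapping, with false SNPs rare. That figure rests on simulation, so tune the value to your libraries.

Start with `ska cov` on the thinnest read sets at k = 31. Pick a lower cutoff using the fitted value or the dip between the error and coverage peaks, even if the coverage peak sits well above 5. Next, build a handful of isolates at both cutoffs and compare distances, missing sites and `ska nk` totals. You want fewer missing sites and totals nearing the genome's 2.1 million bases. Investigate errors or contamination if totals overshoot, and map or resequence if they remain low. Once both criteria are met, rebuild the whole collection at the lower count and draw your network from it.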